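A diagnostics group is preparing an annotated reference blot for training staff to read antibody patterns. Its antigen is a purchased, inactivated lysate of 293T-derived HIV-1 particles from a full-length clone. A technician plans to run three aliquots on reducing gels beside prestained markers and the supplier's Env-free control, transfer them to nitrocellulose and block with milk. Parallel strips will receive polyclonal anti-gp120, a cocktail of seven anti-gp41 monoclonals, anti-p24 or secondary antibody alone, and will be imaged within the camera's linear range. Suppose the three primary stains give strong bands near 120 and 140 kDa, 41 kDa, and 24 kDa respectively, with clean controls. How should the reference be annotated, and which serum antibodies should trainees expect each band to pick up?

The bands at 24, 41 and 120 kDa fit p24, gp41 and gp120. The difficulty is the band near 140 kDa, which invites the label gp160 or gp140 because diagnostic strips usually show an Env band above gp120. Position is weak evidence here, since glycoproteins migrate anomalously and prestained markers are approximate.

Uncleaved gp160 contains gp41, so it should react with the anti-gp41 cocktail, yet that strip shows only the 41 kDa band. A blank is only informative with a positive control for the molecule being excluded, so what shows that these antibodies would stain gp160? Nothing on the planned strips does. Logic goes no further than that gap. It took an experiment to show that a whole anti-gp41 cocktail can miss an upper band that still reacts faintly with 2F5, an antibody to the membrane-proximal region of gp41. The reason is unknown and the evidence is limited, so this lysate needs its own check.

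Add a strip with 2F5 at 2 µg/ml, provided the clone carries its epitope, alongside a comparable amount of known gp160. Even faint specific staining at 140 kDa, with none at 120, would support precursor.

Meanwhile, annotate the upper band as putative uncleaved gp160 and teach that serum anti-gp120 and anti-gp41 may both bind there. Label the others gp120, gp41 and p24, where trainees should expect anti-gp120, anti-gp41 and anti-p24 respectively.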